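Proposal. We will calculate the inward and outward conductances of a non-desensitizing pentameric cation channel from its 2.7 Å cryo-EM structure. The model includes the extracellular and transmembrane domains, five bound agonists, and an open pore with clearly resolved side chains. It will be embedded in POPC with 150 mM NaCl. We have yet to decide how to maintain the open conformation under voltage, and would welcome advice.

Review. Uncertain placement of the pore lining would be the customary objection, but your resolved side chains answer it.

The undecided step amounts to choosing a reference shape and forbidding departures from it. That protects its faults as faithfully as its virtues. When transport involves several successive openings, inspecting the best known one says little about whether another will become limiting.

The tempting reference here is the deposited model. Its extracellular domain may be overly compact, narrowing the gaps between subunits through which most ions can arrive. Fixing it could yield severalfold too little inward current, and you would report rectification that the channel lacks.

I recommend taking the reference from a relaxed protein, so that those entrances have a chance to widen. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate freely for 25 ns. Follow with about four 1 µs replicates at zero voltage, restraining only the agonists, weakly. Discard everything before domain RMSDs and opening radii stabilise. Choose at least two later snapshots with hydrated pores and typical fenestrations, without knowing their currents, and restrain each backbone there at 5 kcal/mol/Å². Run at least three 150 ns replicates at 0, ±100 and ±250 mV, including a deposited control. Since experience with this remedy is narrow and the correction may be partial, report both slopes and their ratio against experiment.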